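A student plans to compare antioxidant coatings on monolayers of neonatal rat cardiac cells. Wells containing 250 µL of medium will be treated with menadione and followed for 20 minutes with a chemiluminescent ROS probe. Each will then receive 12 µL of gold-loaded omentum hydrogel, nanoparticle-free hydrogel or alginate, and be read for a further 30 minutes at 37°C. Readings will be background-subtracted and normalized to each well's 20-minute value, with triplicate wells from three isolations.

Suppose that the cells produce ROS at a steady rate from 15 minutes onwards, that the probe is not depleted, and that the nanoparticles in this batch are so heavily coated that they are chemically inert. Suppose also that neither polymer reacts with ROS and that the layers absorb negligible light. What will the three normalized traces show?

Each gel is added just after the reading used for normalization, so anything the addition itself does to the signal will appear in the treatment part of the trace. In particular, the extra volume dilutes the probe and menadione, and a sustained drop from dilution could resemble scavenging.

However, adding 12 µL to 250 µL gives 262 µL, which lowers concentrations by only about 4.6%, even if the gel equilibrates fully with the medium. The effect on the reading may be smaller still, because the instrument collects light from the well as a whole, and the same cells and the same amount of probe remain in it. All three groups also receive the same volume, so any small shift is shared and cannot make one coating look better than another.

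That leaves the balance between ROS production and removal. The chemiluminescent signal follows the rate at which the probe reacts with ROS, so steady production with ample probe gives a steady light output. Neither polymer consumes ROS, and the inert nanoparticles add no scavenging activity, which makes the gold-loaded gel equivalent to the nanoparticle-free gel in this assay. Since the layers absorb negligible light, none can produce an apparent fall by shading the cells. Normalizing each well to its own 20-minute value removes differences in starting brightness caused by cell number or isolation.

The three traces will therefore overlap within experimental scatter. They will level off at about 15 minutes, equal 1.0 at 20 minutes by definition, and remain roughly flat at or within a few percent of 1.0 until the run ends at 50 minutes. The gold-loaded hydrogel will show no antioxidant advantage over either control.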